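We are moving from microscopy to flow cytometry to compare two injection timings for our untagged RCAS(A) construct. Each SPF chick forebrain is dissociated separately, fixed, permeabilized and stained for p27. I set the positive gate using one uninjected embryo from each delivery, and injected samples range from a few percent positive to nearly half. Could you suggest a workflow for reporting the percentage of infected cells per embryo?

Change the marker first. A cytometer cannot tell vector p27 from the p27 that endogenous proviruses often produce in SPF embryos. That expression ranges from tiny clone-like patches to broad domains and differs among flockmates. Your gating embryo may have none while an injected embryo has plenty, so neither gating nor background subtraction corrects it.

Use subgroup A gp85, which distinguishes your vector from the subgroup E endogenous loci.

1. Stain with chicken anti-A antiserum and fluorescent anti-chicken IgY. The usual starting dilution of 1:5000 is for cryosections and rests on limited experience, so titrate afresh on known infected and uninjected suspensions.
2. Run secondary-only tubes, because embryos contain IgY.
3. Screen uninjected embryos for a p27-positive specimen and require its cells to be envelope-negative. Eight embryos will miss one about 4% of the time if a third are positive.
4. Report envelope-positive singlets divided by all intact singlets for each embryo.

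If the populations separate poorly, compare timings on sections using a subgroup-specific gp85 in situ probe.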